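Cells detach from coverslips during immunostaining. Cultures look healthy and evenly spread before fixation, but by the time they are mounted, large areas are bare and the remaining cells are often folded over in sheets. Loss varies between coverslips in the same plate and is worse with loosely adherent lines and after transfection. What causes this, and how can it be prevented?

The likeliest cause is shear from washing cells that are only weakly attached. Folded sheets mean the monolayer is peeling from an edge, and differences within a plate usually reflect pipetting. Add liquid slowly down the wall, remove it by hand rather than by vacuum, and skip the rocker. Work on a few wells at a time so nothing dries.

Bare glass makes this worse. Coat clean coverslips with 0.1 mg/ml poly-D-lysine for an hour and rinse three times with water, or try 10 µg/ml fibronectin. Allow 24 to 48 hours for attachment and fix at 60 to 70% confluence, before cells form a continuous sheet. Transfection stresses cells, so reduce the reagent and DNA, or transfect in plastic and replate.

Cold or calcium-free PBS also loosens live cells. Skip the first rinse and add an equal volume of warm 8% formaldehyde to the medium for five minutes, then replace it with 4% for ten.

To find the damaging step, check one coverslip by phase contrast after each change. Loss at fixation points to adhesion or rinsing, and gradual loss to washing. If cells survive until mounting, lower the coverslip onto a generous drop without pressing or sliding it. If losses persist, use coated glass-bottomed wells, which avoid handling coverslips altogether.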